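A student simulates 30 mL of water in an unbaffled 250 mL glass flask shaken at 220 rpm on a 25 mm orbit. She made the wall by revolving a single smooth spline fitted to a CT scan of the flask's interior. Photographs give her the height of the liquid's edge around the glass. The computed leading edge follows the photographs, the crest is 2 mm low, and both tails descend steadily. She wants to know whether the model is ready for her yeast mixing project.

**1. When would a low crest call for rebuilding the wall?**

It would if the rounded base met the cone at an angle, as happens when a cone sits on a quarter torus. That kink can lower the crest and tail by up to roughly 15 mm and put a false shoulder in the tail, although the wall moves less than a millimetre. A tangent junction removes most of that error.

**2. Does her wall need rebuilding?**

No. Her smooth spline already carries the base into the cone without a jump in slope, and her tail has no shoulder. A smooth model normally matches the crest or falls up to 3 mm short, so she should keep the geometry and accept the agreement.

**3. What remains before she uses the model?**

She should finish the routine checks. She extracts the height at liquid fraction 0.5 between 0.05 and 1 mm from the wall, confirming that the bulk outline stabilises. She then compares integrated viscous plus turbulent dissipation with the shake-flask power correlation. If that also agrees, she can begin the mixing work.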